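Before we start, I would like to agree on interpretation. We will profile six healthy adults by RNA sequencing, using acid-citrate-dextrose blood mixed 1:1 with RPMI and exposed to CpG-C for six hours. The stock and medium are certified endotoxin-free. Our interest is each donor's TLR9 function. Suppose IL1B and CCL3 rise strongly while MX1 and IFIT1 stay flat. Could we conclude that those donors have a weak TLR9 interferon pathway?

Endotoxin would be most people's first thought, but your certified reagents make it unlikely. The difficulty is that your idea of normal comes from another kind of sample. When a stimulus behaves differently in different surroundings, a property of the assay can pass for a property of the person.

Your benchmark is the interferon response of isolated mononuclear cells (PBMCs). Applied to whole blood, it could label normal donors as deficient.

So no, you could not. In your conditions, healthy blood can answer CpG-C, and likewise the oligonucleotide ORN-8L, with mainly IL-1/NF-κB transcription and no visible interferon signature, while still producing that signature with the small molecules R837 and R848. The cause is uncertain, though plasma is a candidate. Nor would the inflammation prove that TLR9 was engaged.

Because other groups' experience is mixed, test this in your own donors. Titrate CpG-C in their blood and PBMCs side by side, with R848 and recombinant IFN-α as blood controls, and look for B-cell activation by flow cytometry. If the controls work and interferon genes rise only in PBMCs, suspect the matrix and judge the pathway from the PBMCs.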